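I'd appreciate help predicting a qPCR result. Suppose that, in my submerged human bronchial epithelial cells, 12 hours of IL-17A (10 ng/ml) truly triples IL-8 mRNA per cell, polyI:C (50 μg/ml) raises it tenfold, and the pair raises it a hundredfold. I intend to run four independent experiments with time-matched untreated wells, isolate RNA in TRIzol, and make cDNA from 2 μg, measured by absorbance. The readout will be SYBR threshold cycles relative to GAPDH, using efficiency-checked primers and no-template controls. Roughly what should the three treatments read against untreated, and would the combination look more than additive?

Let's start with what we actually measure, which is IL-8 message relative to GAPDH message, divided by the same ratio in untreated wells. Taking 2 μg from every sample changes how many cells' worth of RNA we load, but that affects both transcripts equally and cancels. We recover the per-cell fold change as long as GAPDH per cell stays reasonably steady.

So could the treatments move GAPDH? Inflammatory signalling can shift glycolytic genes, and double-stranded RNA can trigger RNA degradation or cell death. If GAPDH halved, we would read twice the true induction. However, polyI:C added to the medium acts mainly through endosomal TLR3, and wholesale message degradation is more of a concern when it is transfected into the cytoplasm. At 12 hours, we would expect a GAPDH shift of roughly a fraction of a cycle, and its raw threshold cycles at equal RNA input give us a convenient check.

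Now let's see how large a shift would be needed to mislead us. Additivity means one unit of baseline, plus two from IL-17A, plus nine from polyI:C, giving twelvefold. A hundredfold is about eight times that. To erase the gap, GAPDH would have to rise about eightfold, or three cycles, specifically with the combination. That is far beyond its likely movement here.

We should therefore read about 3-fold for IL-17A, 10-fold for polyI:C and 100-fold for the pair. With near-perfect amplification, those correspond to normalised IL-8 threshold cycles about 1.6, 3.3 and 6.6 earlier than untreated. The combination should look clearly more than additive, exceeding both the twelvefold additive expectation and the thirtyfold we would get by multiplying the separate effects.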